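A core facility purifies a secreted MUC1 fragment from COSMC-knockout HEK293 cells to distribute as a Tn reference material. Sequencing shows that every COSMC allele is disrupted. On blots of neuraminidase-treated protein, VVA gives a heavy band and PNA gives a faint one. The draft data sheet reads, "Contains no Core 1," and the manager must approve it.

**1. Does the genotype support the data sheet?**

No. The presumed pseudogene COSMC2 appears to substitute weakly for COSMC as chaperone of the Core 1 synthase, C1GALT1. The faint band may therefore be authentic Core 1, however heavy the VVA band is.

**2. How should the facility check?**

It should purify the same fragment from wild-type and C1GALT1-knockout cells, desialylate equal amounts, and blot all three together with a long, matched, unsaturated exposure. No-lectin and competing-sugar controls help, but the C1GALT1-knockout product defines binding without Core 1. With that as background, relative PNA binding is (test − background) / (wild type − background). A reproducible excess probably reflects Core 1, and its disappearance after COSMC2 is also deleted would implicate the backup.

**3. What can the manager approve?**

"Core 1 strongly reduced" is defensible. Support for the backup comes only from lectin staining, and measuring Core 1 on this protein requires mass spectrometry. A Core 1-free product should come from cells lacking C1GALT1 or both chaperones, and should then be verified.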